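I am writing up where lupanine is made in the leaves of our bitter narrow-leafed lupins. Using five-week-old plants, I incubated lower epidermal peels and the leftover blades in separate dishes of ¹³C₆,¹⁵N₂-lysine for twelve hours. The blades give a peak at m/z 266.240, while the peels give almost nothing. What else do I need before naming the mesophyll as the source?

Repeat the feeding before concluding that. Isolated lupin epidermis loses nearly all its alkaloids within hours, hiding its activity, and your blades still carry upper epidermis.

Supply whole leaves with 5 mM labeled lysine through their petioles. Peel and freeze only at harvest, taking at least three leaves each at 0, 6, 10, 18 and 24 hours. See which fraction leads in both labeled lupanine per milligram and percent labeling, and measure labeled lysine to check for unequal delivery. Because import remains possible, confirm with lysine decarboxylase expression in fresh fractions.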